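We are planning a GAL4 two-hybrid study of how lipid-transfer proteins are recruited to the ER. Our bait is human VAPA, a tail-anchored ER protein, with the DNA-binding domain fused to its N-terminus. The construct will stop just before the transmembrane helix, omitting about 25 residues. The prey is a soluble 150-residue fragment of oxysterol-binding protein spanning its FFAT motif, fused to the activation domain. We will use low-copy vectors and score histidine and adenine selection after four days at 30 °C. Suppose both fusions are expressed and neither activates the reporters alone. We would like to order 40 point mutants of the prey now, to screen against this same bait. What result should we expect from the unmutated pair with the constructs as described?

My first concern with an ER protein is that a GAL4 assay needs the bait in the nucleus. Full-length VAPA could be held at the membrane, but this construct lacks the anchor, and the GAL4 DNA-binding domain supplies a nuclear localization signal. That objection falls away.

I then wonder whether the deletion removes anything needed for binding. FFAT motifs bind the N-terminal MSP domain, which folds independently and lies far from the cut. The transmembrane helix does contribute to VAPA dimerization, so some avidity might be lost, but the coiled coil remains and the GAL4 domain itself dimerizes. An N-terminal fusion could crowd the MSP domain, although the motif binds across its side and does not need a free terminus.

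Next I consider whether the prey needs something yeast cannot supply. Some FFAT-like motifs must be phosphorylated, but OSBP has a conventional motif with an acidic residue already at the critical position. It binds as a short extended peptide, so a 150-residue fragment should present it well without lipids or the rest of the protein.

Yeast also has its own VAP, Scs2, which recognizes FFAT motifs and could retain some prey at the ER. That might reduce the signal, but the binding is reversible and the prey carries a nuclear localization signal, so I doubt it would abolish it.

That leaves sensitivity. The interaction is of roughly micromolar affinity, and low-copy vectors with adenine selection make a fairly demanding test. Still, such affinities are normally detectable by two-hybrid, both fusions are expressed, and four days allows modest activation to show.

I therefore expect the unmutated pair to be positive, growing without histidine and probably more slowly without adenine. Since neither fusion activates alone, that growth would indicate binding. I am about 85% confident, and I would keep the constructs as described and order the 40 mutants.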